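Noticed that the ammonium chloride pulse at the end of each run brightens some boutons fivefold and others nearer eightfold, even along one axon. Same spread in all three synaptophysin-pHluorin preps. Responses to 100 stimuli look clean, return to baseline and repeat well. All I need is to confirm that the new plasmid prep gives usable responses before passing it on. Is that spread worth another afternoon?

No, that spread is normal, and you can pass the prep on. Clean, repeatable responses to 100 stimuli that return to baseline show that the reporter reaches synaptic vesicles and recycles properly.

The fold increase in ammonium chloride depends mostly on how much reporter is already fluorescing on the surface at rest. Fivefold corresponds to at most about 20% on the surface and eightfold to about 12%, an ordinary range for synaptophysin-pHluorin, even along one axon. Resting boutons are also dim, so small differences in background move the ratio considerably. Seeing the same spread in all three preps gives you no reason to suspect the new one.

Send it with the DNA concentration, your transfection conditions and one representative trace. Mention the five- to eightfold brightening too, since a brief ammonium pulse is a handy way for the next person to find transfected axons that are hard to see at rest.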